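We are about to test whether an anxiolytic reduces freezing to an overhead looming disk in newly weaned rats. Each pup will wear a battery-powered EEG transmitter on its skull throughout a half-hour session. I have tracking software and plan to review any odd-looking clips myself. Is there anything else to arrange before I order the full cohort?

Arrange a hardware pilot. A pup that supports its transmitter on the floor or wall may be freezing or resting, and reviewing clips will not tell you which. Evidence is sparse and comes from mice, so look for yourself. Record habituated, undosed pups side-on for half an hour without the disk, both with and without transmitters. Compare travel, stillness, and propping, and reduce the load until they behave normally. If you cannot, test the drug's effect on freezing in separate, unequipped pups, and align the EEG to disk onset.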